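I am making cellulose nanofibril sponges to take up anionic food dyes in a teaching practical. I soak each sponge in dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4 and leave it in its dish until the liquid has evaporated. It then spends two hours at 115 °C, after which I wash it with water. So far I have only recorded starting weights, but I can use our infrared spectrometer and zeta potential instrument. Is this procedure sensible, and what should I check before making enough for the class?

Your procedure is sensible, and I would keep it at pH 4. That pH causes trouble when cellulose is washed between the reaction and the cure. The silane, probably still largely uncondensed, can then be rinsed away almost completely, and the remedy is a day-long reaction near pH 8. Your sponges dry in the treatment liquid and are heated before they meet any wash water, so that loss has no chance to occur. A higher pH would only invite aggregates that might lodge in the pores.

I would prepare a small batch as follows.

1. Dry and weigh several sponges. Reserve some as controls, and take them through every step with the silane omitted.
2. Make up your usual acidic solution, allow it to hydrolyze, and soak the sponges evenly.
3. Let the liquid evaporate completely in a fume hood, then cure for two hours at 115 °C as you do now.
4. Wash thoroughly with water and then ethanol to remove loose reagent. Dry to constant weight and calculate the percentage gain as 100 × (final mass − starting mass) / starting mass.
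5. Record infrared spectra from the outside and from a cut center. Both should absorb more strongly than the controls near 2850 and 1467 cm⁻¹.
6. Disperse a small piece in dilute electrolyte and measure the zeta potential of the fine material. It should be positive under conditions where the control is negative.
7. Place equal masses of treated and control sponge in equal volumes of your dye solution, and compare how much color remains.

If the alkyl bands and positive charge survive washing and the dye uptake is easy to see, make the class set the same way. Describe the sponges as silane-treated in your handout, since these measurements cannot separate covalent attachment from a polysiloxane deposit.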